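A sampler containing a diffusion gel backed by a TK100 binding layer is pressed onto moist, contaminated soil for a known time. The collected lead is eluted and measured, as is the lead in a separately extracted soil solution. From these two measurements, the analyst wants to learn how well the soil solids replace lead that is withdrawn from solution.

By Fick's law, mass M crossing area A and thickness Δg in time t, with diffusion coefficient D, implies a mean interface concentration cDGT = MΔg/(DAt). If the sampler only removes Pb, R = cDGT/csolution measures replenishment and cannot exceed 1.

TK100, however, sends protons outward. These apparently desorb Pb, raising M while the separately measured denominator stays fixed. R can thus grow roughly threefold to tenfold, most where buffering is weak, without necessarily passing 1. Native resupply must therefore be calculated from a Chelex deployment, leaving TK100 for Sr and isotope ratios.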